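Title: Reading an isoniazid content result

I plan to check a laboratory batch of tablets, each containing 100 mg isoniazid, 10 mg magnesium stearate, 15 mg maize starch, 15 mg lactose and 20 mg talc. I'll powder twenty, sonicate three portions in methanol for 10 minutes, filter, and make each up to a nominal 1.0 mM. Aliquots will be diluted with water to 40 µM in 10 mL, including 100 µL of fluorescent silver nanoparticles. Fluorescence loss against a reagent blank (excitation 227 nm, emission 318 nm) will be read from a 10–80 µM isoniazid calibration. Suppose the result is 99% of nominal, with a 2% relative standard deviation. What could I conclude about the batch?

Your extracts differ from pure standards in carrying excipients, which a reagent blank won't cancel. However, talc and starch are essentially insoluble in methanol and are filtered out. At 40 µM isoniazid, even complete extraction would give only about 2 µM lactose and 1 µM magnesium stearate. Neither absorbs much at 227 or 318 nm, and they would need to quench about as strongly as the drug, mole for mole, to add several percent. That is unlikely.

The samples also contain 4% methanol. It is nearly transparent at these wavelengths and should have little effect at that level, though matching it in the blank and standards is easy. Isoniazid itself absorbs some excitation light, but does so equally in standards and samples, so the calibration includes that contribution.

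You could reasonably conclude that the batch averages about 99 mg isoniazid per tablet, consistent with its nominal content and within the usual 90–110% limits. With three portions and a 2% relative standard deviation, the 95% confidence interval is roughly 94–104 mg, so 99% is indistinguishable from 100%. Because you pooled twenty tablets, that spread describes your sampling and measurement, and does not establish tablet-to-tablet uniformity.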